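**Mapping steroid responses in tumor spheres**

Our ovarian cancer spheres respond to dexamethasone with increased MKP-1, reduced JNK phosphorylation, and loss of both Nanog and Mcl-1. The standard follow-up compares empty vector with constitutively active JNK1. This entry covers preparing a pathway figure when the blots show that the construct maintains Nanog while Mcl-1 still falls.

1. List the JNK isoforms expressed and inhibited. Supplying JNK1 leaves any others switched off, so Mcl-1 could still be a JNK output. If there are no others, skip this procedure.
2. Try two unrelated pan-JNK inhibitors without steroid. Loss of Mcl-1 with both points toward the family, whereas no change despite confirmed inhibition favors another pathway.
3. Silence the glucocorticoid receptor, and separately MKP-1, under dexamethasone. Protection of Mcl-1 places it downstream, although MKP-1 also inactivates ERK and p38.
4. Silence each JNK alone, verify specificity, and blot both proteins together. This is the key comparison, because Nanog following JNK1 while Mcl-1 follows a relative reveals separate duties within one family. Combine knockdowns if none works alone, since isoforms can cover for each other.
5. Add the candidate isoform in active form under dexamethasone, to test whether its inhibition explains the loss.
6. Draw only what you have established. Mark the Mcl-1 branch unresolved if you have just the JNK1 rescue, and mark the relative as probable if steps 2 to 4 agree.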